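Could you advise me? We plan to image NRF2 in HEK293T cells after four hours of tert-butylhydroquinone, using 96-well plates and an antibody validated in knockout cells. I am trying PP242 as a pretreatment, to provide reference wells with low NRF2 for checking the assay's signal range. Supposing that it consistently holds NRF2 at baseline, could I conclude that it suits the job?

Reply: The obvious worry is nonspecific staining, but your knockout validation covers that.

Your design looks like those in which one inhibitor's whole effect is pinned on its best-known target. Indeed, PP242 can prevent NRF2 induction in these cells when Torin1, rapamycin and starvation cannot, probably by acting on something besides mTOR. Labs differ on this, and anyone claiming a role for mTOR should check with those treatments, however short-lived NRF2 is.

That error requires a claim about the target, though, and you are making none. The off-target action may well occur in your wells, but low NRF2 makes an equally good reference whatever lowered it. So yes, consistent suppression would settle your question. Put activator wells with and without PP242 on each plate, label them by compound and dose, and calculate the signal range as usual.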